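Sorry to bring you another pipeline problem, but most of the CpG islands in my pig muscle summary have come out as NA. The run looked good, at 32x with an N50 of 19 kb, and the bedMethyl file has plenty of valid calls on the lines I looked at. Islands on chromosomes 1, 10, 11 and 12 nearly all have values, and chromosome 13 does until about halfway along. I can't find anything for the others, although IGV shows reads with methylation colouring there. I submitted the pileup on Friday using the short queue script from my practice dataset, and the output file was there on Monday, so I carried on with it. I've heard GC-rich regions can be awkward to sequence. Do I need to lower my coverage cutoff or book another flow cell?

You shouldn't need to do either. The pileup almost certainly hit the short queue's time limit and left a partial file. Chromosomes sorted as text run 1, 10, 11, 12, 13, so your results stop just as they would if the job was killed midway through 13. GC bias or low coverage would scatter the gaps across all chromosomes.

1. Confirm where the file ends with `cut -f1 your.bed | uniq -c` and `tail your.bed`. I expect it stops on chromosome 13, possibly in the middle of a line.

2. Check why the job stopped. On Slurm, run `sacct -j JOBID --format=JobID,State,Elapsed,Timelimit,MaxRSS` and read the error log. TIMEOUT confirms it, OUT_OF_MEMORY means you need more RAM, and a write or quota error means you need more disk space.

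3. Resubmit on a longer queue using the same BAM. You got through roughly a quarter of the genome, so request six to eight times the previous runtime. Around 8 to 16 cores and 32 GB is a reasonable start, with the tool's thread count set to match.

4. Before rerunning the summary, check that the job says COMPLETED and that the output includes chromosomes 1 to 18 and X. At 32x, the great majority of islands should pass your existing cutoff.

If the long queue is busy and you are using modkit, submit one short job per chromosome with `--region` and concatenate the results. If you only need the islands, passing their coordinates with `--include-bed` also cuts the work.

If the bedMethyl does turn out to be complete, check whether the summary job stopped early or the island annotation file is truncated, using the same chromosome count.

For future runs, put `set -euo pipefail` near the top of the script, below any scheduler directives, write to a temporary filename, and rename it on the last line. That way, the final file only appears when the job has finished.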